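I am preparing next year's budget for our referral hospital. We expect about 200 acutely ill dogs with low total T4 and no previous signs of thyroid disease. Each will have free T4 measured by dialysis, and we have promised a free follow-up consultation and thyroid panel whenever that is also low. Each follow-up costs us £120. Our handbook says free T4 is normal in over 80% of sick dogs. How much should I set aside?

Most people would take 20% of 200 and budget £4,800 for 40 visits. However, the handbook includes dogs with normal total T4, who hardly ever have low free T4. In your group, normal results could run from about 40% to nearly all. That means anything from a handful of visits to about 120, costing £14,400. Present that range until you have worked through these steps.

1. Ask your laboratory for its results in sick euthyroid dogs with low total T4. This matters most, because the evidence is thin and laboratories disagree for reasons not yet identified.

2. If only pooled figures exist, estimate the normal proportion as p = 1 − f/t, with f the fraction with low free T4 and t the fraction with low total T4. This assumes that high results are rare and that low free T4 always comes with low total T4. Your budget is 200 × (1 − p) × £120.

3. Check that the figures match your kit, reference interval and illness severity. Measurement conditions can move the proportion substantially, so pilot some samples and use one laboratory and one thaw. Even the broad range may not cover mild illness, sighthounds or dogs on thyroid-suppressing drugs.

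4. Multiply the lower reference limit by the assay's coefficient of variation near it. Flag smaller shortfalls, usually within about 1 pmol/L, as borderline.

5. Book follow-ups after recovery, two to four weeks after discharge, allowing that chronic cases may need different timing. Two low hormone results during illness do not establish hypothyroidism.

6. Update your estimate using one admission sample per dog confirmed as euthyroid, with an exact binomial interval.

7. If you consider chemiluminescence to save money, run both methods on the same aliquots and examine classification agreement alongside Bland-Altman limits. Similar averages can hide conflicting classifications, and dialysis is not automatically the better method.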